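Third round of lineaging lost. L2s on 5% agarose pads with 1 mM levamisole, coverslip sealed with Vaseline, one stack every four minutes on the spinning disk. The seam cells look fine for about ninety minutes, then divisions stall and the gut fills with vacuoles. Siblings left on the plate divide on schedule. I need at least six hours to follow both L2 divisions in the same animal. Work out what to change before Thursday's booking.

My best bet is the mount: the larvae can't feed in levamisole, and the full seal limits oxygen. Light damage comes second, since the plate siblings don't control for that either.

For Thursday I'll drop the drug and confine single larvae with OP50 in agarose microchambers, roughly 200 µm square and 10 to 15 µm deep, if I can borrow a mould. Otherwise I'll use the classic lineaging mount: a fresh pad, a thin smear of bacteria to keep the worm nearby, and a gap in the Vaseline for air. Either way they'll move, so I'll need fast stacks and some recentring. Polystyrene beads on 10% agarose would hold them stiller, but also hinder feeding.

I'll cut the light too, with stacks every eight to ten minutes, 1 µm steps through the near seam only, and exposures of 50 ms or less at the lowest usable power. Mounting during L1 lethargus should catch the first division, and I'll check that the stage stays near 20°C.

Beforehand, I'll leave old and new mounts unimaged for six hours and count seam nuclei. If only the old mount stalls, I have my fix. If both divide, light or stage heat is responsible. If neither works, I'll return each animal to its own seeded plate between brief hourly mounts, which loses fine timing but should preserve the lineage.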